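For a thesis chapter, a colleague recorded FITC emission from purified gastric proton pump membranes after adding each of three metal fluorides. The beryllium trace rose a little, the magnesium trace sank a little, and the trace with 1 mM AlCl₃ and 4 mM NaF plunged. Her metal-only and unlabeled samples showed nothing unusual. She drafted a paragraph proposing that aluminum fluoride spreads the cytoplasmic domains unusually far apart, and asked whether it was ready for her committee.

The paragraph should come out. At those concentrations, aluminum fluoride causes heavy, apparently nonspecific quenching of FITC, enough to overwhelm the several percent that domain movement contributes. Her controls could not have warned her. The metal-only sample never formed the complex, and the unlabeled sample had no dye to quench. Demonstrating inhibition would not rescue the claim, because the complex can inhibit and quench at once.

Her other two traces are usable once she has a benchmark. She should phosphorylate fresh labeled membranes with 5 mM MgCl₂ and 5 mM phosphate in potassium-free buffer, producing real E2P. After correcting for dilution and drift, she can express each plateau's change as a percentage of its baseline. Beryllium fluoride should approximate the benchmark's rise, while magnesium fluoride goes the opposite way.

Any claim about domain spacing with aluminum needs structural evidence. The chemistry behind the quenching is unsettled, but she can look for interference by adding the full mixture to denatured labeled membranes and free dye at constant pH. Those responses should not be subtracted as a correction.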